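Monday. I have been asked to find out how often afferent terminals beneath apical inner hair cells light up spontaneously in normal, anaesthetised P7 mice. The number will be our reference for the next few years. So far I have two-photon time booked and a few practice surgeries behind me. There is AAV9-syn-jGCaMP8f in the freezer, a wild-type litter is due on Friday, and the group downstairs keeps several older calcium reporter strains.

My first thought is to inject Friday's litter, since jGCaMP8f is the newer sensor. But I need an absolute rate, which depends on seeing small events in very small structures. Virus given at P1 may leave those terminals so dim that I detect only about a tenth of what a transgenic would show. I cannot count on maximum titre to rescue that, and dividing by labelled terminals will not bring back undetected peaks. I will ask downstairs for Snap25-GCaMP6s, even if breeding delays me.

Here is my plan once I have pups.

1. I will open the apical bone and leave the membranes sealing the duct intact, since a tear enlarges and prolongs the supporting-cell waves that synchronise hair cells.
2. I will record at least five minutes per field, covering the busier pillar side and the quieter modiolar side.
3. I will replace frames blurred by breathing to keep the timing, correct lateral drift, and interpolate traces over the gaps.
4. I will segment the mean image with top-hat filtering and Voronoi-Otsu labelling, then give each terminal to its nearest hair cell, settling doubtful cases by trace correlation.
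5. I will calculate (F − F0)/F0 against baseline F0 and accept peaks above twice the trace's standard deviation that last over 200 ms at half maximum.
6. I will divide counts by time. For hair cell rates, I will first pool terminals and merge peaks within one second.

I expect a handful of visible terminals per cell and one or two pooled events a minute. If I get several times fewer, I will plot rate against brightness and noise before reaching for biology. I will report the active fraction of visible terminals alongside recording length.

The evidence against the virus is thin, and low expression is only the likely explanation, so a vector could earn its place by matching my reference. Even that reference may miss events, and I must not call them spikes.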